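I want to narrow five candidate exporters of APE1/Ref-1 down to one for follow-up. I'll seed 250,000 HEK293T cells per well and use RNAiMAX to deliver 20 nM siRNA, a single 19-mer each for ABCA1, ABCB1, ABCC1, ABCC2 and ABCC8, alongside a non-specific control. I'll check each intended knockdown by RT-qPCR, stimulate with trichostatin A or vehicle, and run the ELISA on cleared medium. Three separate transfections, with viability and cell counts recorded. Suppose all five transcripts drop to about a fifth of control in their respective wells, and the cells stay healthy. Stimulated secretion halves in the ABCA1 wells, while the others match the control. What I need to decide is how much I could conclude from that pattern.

Because these transporters are related, it is fair to ask whether the ABCA1 siRNA also lowers one of the other four, which checking only the intended transcript would miss. Your panel largely answers that, though. Each of the others was directly reduced to a fifth of control without affecting secretion. To explain your result, accidental silencing would have to be deeper than the dedicated siRNA achieved, or hit several redundant transporters together. Both are unlikely, since family resemblance in protein sequence rarely provides a close match to a particular 19-mer. You could confirm this using the cDNA you will already have.

The more credible limitation is that one siRNA can repress unrelated transcripts through its seed sequence. That is common at 20 nM, and neither a non-specific control nor repeated transfections excludes it. It would have to affect secretion or the trichostatin A response enough to halve your signal while leaving the cells healthy. That is possible enough to require validation, but it gives you no reason to prefer another candidate. Your viability data and counts already argue against simple cell loss.

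You could conclude that ABCA1 is the clear choice for follow-up, and that the pattern suggests it contributes to stimulated APE1/Ref-1 secretion. Use the vehicle wells to see whether the effect is specific to stimulation. You could not yet say that ABCA1 carries the protein itself, since it might act through membrane lipids or vesicle release, or that it accounts for exactly half of export. Nor are the other four strictly excluded, because residual protein may suffice. Go ahead with ABCA1, starting with two independent siRNAs or an siRNA-resistant rescue, and check that cellular APE1/Ref-1 is unchanged.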